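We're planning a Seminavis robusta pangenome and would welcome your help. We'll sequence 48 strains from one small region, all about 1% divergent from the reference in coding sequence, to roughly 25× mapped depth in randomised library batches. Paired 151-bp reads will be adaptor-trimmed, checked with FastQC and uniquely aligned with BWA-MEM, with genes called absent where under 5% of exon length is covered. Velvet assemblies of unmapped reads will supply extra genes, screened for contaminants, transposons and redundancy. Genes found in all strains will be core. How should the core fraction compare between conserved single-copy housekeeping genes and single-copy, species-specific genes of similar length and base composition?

Let's follow a fragment from a gene that is really present. It gets sheared, amplified and sequenced regardless of its function, and matched base composition gives both classes similar odds. At alignment, its 151 bases carry roughly one or two mismatches, which BWA-MEM handles easily. Being single-copy, it has one place to land.

Could chance still make its gene disappear? At 25×, a 1 kb gene attracts roughly 165 reads, and we call absence only if fewer than 50 bases are covered. Essentially every read must go missing. Even a fivefold local dip leaves over 30, and randomisation spreads batch effects across strains.

Could faster evolution of species-specific genes turn our fragment away? At five times the average divergence, it carries about eight mismatches and usually still maps. We would need extreme divergence across nearly the whole gene, which should be exceptional here.

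So absences should mostly reflect real differences in gene content. A cell that loses a housekeeping gene usually leaves no descendants, whereas losing a young, specialised gene is more often tolerated. We expect housekeeping genes to be nearly 100% core and species-specific genes to have a clearly lower core fraction, with the data setting the size of the gap.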